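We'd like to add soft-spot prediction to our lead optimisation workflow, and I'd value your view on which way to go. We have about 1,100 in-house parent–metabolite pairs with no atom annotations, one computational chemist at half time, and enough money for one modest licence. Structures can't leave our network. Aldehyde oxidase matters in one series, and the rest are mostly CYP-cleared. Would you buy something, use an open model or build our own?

I'd start with open models run locally, use your own pairs to test them, and hold the licence money until you see where they fail. Building from scratch would consume your half-time chemist, and 1,100 pairs from a few series are more valuable for benchmarking and later retraining.

For the CYP series, run SMARTCyp as a fast, interpretable baseline alongside FAME 3 or its reimplementation, FAME3R, which also covers non-CYP metabolism. Check the commercial terms for both code and trained models, since these can differ.

Spend the first month deriving atom labels by maximum common substructure comparison or with AutoSOM, and have a biotransformation scientist check about 100. If you prefer a learned mapper, try LocalMapper, as RXNMapper tends to mark extra sites on such pairs, probably because the added atoms have no source in the record. Keep only single-step transformations, and record metabolites localised only to a region as sets of possible atoms. Then measure how often the major site falls in the top two predictions, separately for each series. Around 70 to 80% is a reasonable working target, provided it beats your chemists' guesses.

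Treat aldehyde oxidase separately. Flag electron-poor aromatic CH positions next to ring nitrogen, then test representatives at 1 µM in human liver cytosol or S9 without NADPH, with and without about 25 µM hydralazine. Include a positive control such as zaleplon, because activity varies between lots. Microsomes largely miss this enzyme and dogs lack meaningful hepatic activity, so your existing data may underrepresent it.

Buying is better if the open models miss your target or maintenance becomes the bottleneck. Trial MetaSite, StarDrop and ADMET Predictor on your network with the same blinded set, and confirm that the quoted modules cover aldehyde oxidase and run offline. If one series remains poorly predicted, retrain a FAME-style random forest with your labels added, testing on newer compounds so that close analogues don't flatter it.

Whichever you choose, show predictions beside measured intrinsic clearance. These models mainly rank sites, and blocking the top one often just moves metabolism elsewhere.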